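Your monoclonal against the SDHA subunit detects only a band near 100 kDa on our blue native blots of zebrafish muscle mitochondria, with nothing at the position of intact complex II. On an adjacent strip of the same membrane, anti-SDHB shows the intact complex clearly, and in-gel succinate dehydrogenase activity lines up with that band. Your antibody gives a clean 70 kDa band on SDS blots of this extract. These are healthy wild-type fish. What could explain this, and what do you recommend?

The likeliest explanation is that the antibody's epitope is buried in assembled complex II. Your SDHB and activity results show that the complex is intact, and it must contain SDHA to be active. The band near 100 kDa is probably unassembled SDHA bound to an assembly factor such as SDHAF2 or SDHAF4, a species that can occur in healthy tissue and may leave the epitope exposed.

We recommend the following, in order:

1. Denature the proteins on the membrane. Incubate the PVDF in 2% SDS, 62.5 mM Tris-HCl pH 6.8 and 100 mM 2-mercaptoethanol for 15 to 30 minutes at 50 °C, wash thoroughly, reblock and reprobe. You can use your existing strip, and a new band aligned with SDHB confirms masking.
2. On your next run, try soaking the gel in 1% SDS with reducing agent for 15 minutes, then equilibrate it in transfer buffer before blotting.
3. If neither works, run a native lane in a second, SDS dimension. A 70 kDa spot beneath both positions would confirm SDHA in each. No spot beneath the 100 kDa band would suggest cross-reactivity under native conditions.

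For routine detection of intact complex II, your anti-SDHB is the simplest choice. Please avoid estimating the assembled fraction from untreated SDHA blots, as they will exaggerate the unassembled pool.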